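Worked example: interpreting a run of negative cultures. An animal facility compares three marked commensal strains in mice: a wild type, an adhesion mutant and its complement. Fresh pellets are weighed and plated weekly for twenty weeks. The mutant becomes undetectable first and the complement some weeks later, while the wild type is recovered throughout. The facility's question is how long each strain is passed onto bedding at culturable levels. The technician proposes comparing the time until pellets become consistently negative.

Negative pellets mislead when they are used to claim that a strain has left the intestine. Bacteria may persist internally long after fecal cultures turn blank, so claims about final colonization require cultures of separate gut segments. Here, however, the facility is asking what the animals pass onto their bedding. Feces measure that directly. The technician's proposal is appropriate, and necropsy is unnecessary.

Convert each count to CFU/g by multiplying colonies by the dilution factor and suspension volume, then dividing by the product of plated volume and pellet mass. Repeat the calculation with a single colony to find the detection limit. Apply the same definition of consistent negativity to every group, and record each mouse's last positive sample and the following negative one. Animals still positive at week twenty have shedding durations of at least twenty weeks.

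Plot the proportion still shedding over time and compare the groups. The complement's intermediate duration is consistent with partial restoration of shedding. Word the conclusion as duration of detectable shedding at the stated limit.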